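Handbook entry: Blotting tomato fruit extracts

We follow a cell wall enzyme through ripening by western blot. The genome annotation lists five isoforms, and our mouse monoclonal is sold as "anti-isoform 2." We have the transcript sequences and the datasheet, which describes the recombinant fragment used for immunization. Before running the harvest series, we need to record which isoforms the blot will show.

Most people would write down isoform 2 alone, but that can predict too few bands.

1. Translate all five transcripts and merge identical proteins, because different names may reflect only untranslated regions.
2. Align each protein with the entire immunizing fragment, because distinct isoforms can share part of a spliced tail.
3. Expect signal from proteins containing the whole fragment. List partial matches as possible, since a short shared stretch can hold the epitope.
4. Blot those candidates as separately expressed, tagged proteins, so that the tag distinguishes failed recognition from failed expression.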